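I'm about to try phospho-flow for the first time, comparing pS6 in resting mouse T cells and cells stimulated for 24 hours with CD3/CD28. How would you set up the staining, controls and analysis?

I'd use formaldehyde fixation followed by methanol, with a directly conjugated antibody against pS6 Ser235/236, which gives a strong signal. Choose Ser240/244 if your question is specifically about mTORC1, since Ser235/236 also receives input from ERK through RSK.

Culture about 200,000 T cells per flat-bottom 96-well, coated with 2 to 5 µg/mL anti-CD3, with 1 to 2 µg/mL soluble anti-CD28. Keep resting cells in the same medium, and include a freshly isolated sample because unstimulated cells survive poorly overnight. At 24 hours, add methanol-free formaldehyde directly to 2 to 4% for 15 minutes at room temperature, since handling live cells changes phosphorylation. For dead-cell exclusion, precede this with a quick cold PBS wash and five to ten minutes of fixable viability dye on ice, timed identically throughout.

Wash, loosen the pellet, add ice-cold 90% methanol while mixing, and leave for 30 minutes on ice or overnight at minus 20°C. Wash twice in PBS with 1% BSA, block Fc receptors, and stain for pS6, CD4 and CD8 for an hour at room temperature, starting at the supplier's dilution. Test your surface clones after methanol, and don't add PE, APC or their tandems beforehand, because it damages them. If an essential marker fails, try saponin permeabilization instead.

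Your best negative control is stimulated cells given 100 nM rapamycin for the last one to two hours, adding a MEK inhibitor for Ser235/236. PMA at 50 ng/mL for 20 to 30 minutes makes a good positive. Include single-stain controls, CD69 or CD25 to confirm activation, and a pS6 fluorescence-minus-one control for each condition, because blasts are more autofluorescent.

Gate live singlets with a scatter gate wide enough for blasts, then collect at least 10,000 cells per subset. Since pS6 is often bimodal, report both the percentage positive and their median intensity, using at least three mice as your replicates.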